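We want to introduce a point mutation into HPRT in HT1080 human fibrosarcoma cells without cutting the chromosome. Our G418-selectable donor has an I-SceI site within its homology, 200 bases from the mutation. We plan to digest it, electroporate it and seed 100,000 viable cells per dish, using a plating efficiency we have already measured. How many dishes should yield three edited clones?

An edited clone requires integration (frequency f), correct targeting (fraction t) and edit retention (fraction r). Therefore, dishes = 3 / (100,000 × f × t × r).

Digesting beforehand lowers f roughly threefold and can push t toward zero, so deliver circular donor with a nuclear-localized I-SceI expression plasmid instead. Nearby cuts lower r, so move the site about 1 kb from the mutation.

Assuming f = 0.001, t = 0.001 and r = 0.5 then gives 60 dishes. These planning values rest on thin evidence, so pilot both donor forms with equal total DNA.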